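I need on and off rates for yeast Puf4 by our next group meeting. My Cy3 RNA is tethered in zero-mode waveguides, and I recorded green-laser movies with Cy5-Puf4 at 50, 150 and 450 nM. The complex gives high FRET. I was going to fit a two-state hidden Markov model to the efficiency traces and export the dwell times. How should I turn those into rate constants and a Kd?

Those dwell times could make Puf4 look like a tighter binder than it is. Labeled protein clinging to the waveguide contributes acceptor light, even with just the green laser, without reducing donor light. A model fitted to efficiency then adds false events and joins real ones, distorting both rates.

Redo the assignments first. Correct background and bleed-through, and mask donor blinks and bleaching. For each RNA, let D0 be the median of the high, unbound donor plateau. Convert its acceptor and donor intensities to A × (D − D0)², which becomes large when a donor drop accompanies the acceptor rise. Draw one threshold per trace between baseline and the clearly anticorrelated events, treating everything above it as bound.

Then fit the dwell distributions, accounting for dwells cut short by masking or the movie's end. For simple binding, koff is the reciprocal of the bound lifetime, kon is the slope of reciprocal unbound lifetime against concentration, and Kd = koff/kon.

This scoring has no established error rate. Verify that bound lifetimes hold steady across your titration and that a nonbinding RNA gives essentially no events with 450 nM Puf4.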